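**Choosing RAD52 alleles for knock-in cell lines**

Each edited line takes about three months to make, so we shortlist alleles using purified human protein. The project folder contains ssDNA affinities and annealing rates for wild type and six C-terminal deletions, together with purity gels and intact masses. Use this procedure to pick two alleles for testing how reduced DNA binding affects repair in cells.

1. **Postpone ranking.** C-terminal deletions can enrich closed rings, which can bind about tenfold more weakly than open rings and lack RPA stimulation. Gels, intact masses and CD cannot reveal this.
2. **Examine every preparation by high-resolution cation exchange and electron microscopy.** Open rings elute first, although labs disagree on whether they occur.
3. **Remeasure matching forms at equal ring concentrations, ideally open against open.** This removes the effect of differing proportions.
4. **Shortlist alleles whose binding defect persists.** Closed rings may result from overexpression, so a changed ratio might mean nothing in cells.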